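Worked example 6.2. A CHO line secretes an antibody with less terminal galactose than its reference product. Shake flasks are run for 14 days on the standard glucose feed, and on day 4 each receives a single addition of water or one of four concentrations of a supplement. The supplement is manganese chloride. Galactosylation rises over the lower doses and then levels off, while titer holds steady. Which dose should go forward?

Small additions can mislead when the supplement is a sugar precursor. Galactose, for instance, may seem inert on top of full glucose yet work when it replaces much of that glucose. Laboratories differ on this, so check an apparently inactive sugar both ways.

Manganese, however, is an enzyme cofactor that acts at trace concentrations, and it need not make up any share of the sugar feed. Read this dose response as it stands. Choose the lowest concentration that gives the required galactosylation, and confirm it in a pH-controlled bioreactor.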